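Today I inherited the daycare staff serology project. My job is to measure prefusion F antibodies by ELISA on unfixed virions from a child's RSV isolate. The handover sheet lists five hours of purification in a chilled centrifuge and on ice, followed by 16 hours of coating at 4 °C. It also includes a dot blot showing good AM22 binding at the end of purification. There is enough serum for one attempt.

Adding it up, this virus spends 21 hours cold, and the blot vouches for only five. Many RSV isolates are less stable refrigerated than at 20 °C, and prefusion loss can appear late. I cannot assume ice is harmless either. Total F would still look fine while my titers probably came out low.

My default will be minimal cold handling, 90 minutes of coating in PBS at 20 °C, and immediate use after blocking. That recipe is a starting guess, since virions on plastic may behave differently from those in suspension.

I can check it without spending serum:

1. I will compare 4 °C and 20 °C at 0, 12, 16 and 24 hours, logging purification as additional cold exposure.
2. Each condition gets three AM22 wells for prefusion F (P) and three palivizumab wells for total F (T).
3. Using blank-corrected signals, I will express P/(P + T) relative to time zero.

Overnight coating returns only if retention stays near baseline with enough total signal. Both antibodies go on the real plates regardless.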